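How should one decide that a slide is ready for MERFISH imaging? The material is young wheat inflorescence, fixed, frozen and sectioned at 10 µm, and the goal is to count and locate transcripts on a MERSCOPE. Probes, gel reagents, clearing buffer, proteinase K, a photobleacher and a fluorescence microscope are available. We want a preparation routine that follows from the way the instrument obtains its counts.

The usual approach is to clear until the tissue is transparent. Its flaw is that these wheat sections remain visible after days of clearing while still yielding good data, so the rule rejects slides that work.

Start from how a count is made. Probes bind RNA, a gel holds the RNA in place, and protease and detergent remove proteins and lipids. The instrument then records fluorescent spots over successive rounds and decodes each on-and-off pattern as a barcode. A count thus requires retained RNA and spots that stand out from the background. Seeing a section in ordinary light measures neither. What one sees is probably cell wall, since neither reagent breaks down cellulose.

The routine follows from these points.

1. Because spots must stand out, deal with background directly. Before hybridization, inspect autofluorescence in the DAPI channel. Treat the slide for 3–8 hours in 70% ethanol in the manufacturer's photobleacher, and inspect again with the same settings so that the views are comparable.
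2. Because disappearance cannot serve as the endpoint, use elapsed time. After hybridization and gel embedding, give one day at 47 °C in clearing buffer with proteinase K.
3. Continue clearing at 37 °C in buffer without enzyme. Anything from one to four days is workable, so let the instrument schedule set the length.
4. Because background matters at the moment of imaging, examine it again on the run day. If it is still high, photobleach for an additional 3 hours.
5. Because transcripts must be placed in cells, stain nuclei with DAPI and messenger RNA with PolyT, and confirm the nuclear stain.

That leaves the RNA itself. These inspections do not reveal its condition, and even replicate sections capture different numbers of transcripts. Therefore mount spares at the outset, image them while they are still visible, and let the transcript data determine which ones you analyze.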